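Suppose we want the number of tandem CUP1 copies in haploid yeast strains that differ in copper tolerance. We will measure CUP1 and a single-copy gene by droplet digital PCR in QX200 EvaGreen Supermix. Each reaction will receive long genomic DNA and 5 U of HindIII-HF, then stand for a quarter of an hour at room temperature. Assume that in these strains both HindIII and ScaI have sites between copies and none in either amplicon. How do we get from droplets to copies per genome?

Begin with what is distributed among the droplets, which is pieces of DNA. If pieces carrying the target land at random, with a mean of λ per droplet, the fraction of negative droplets is exp(−λ). Hence λ = −ln(negative droplets / all droplets).

Now let an array of n copies be broken into k target-bearing pieces. Each genome supplies one reference piece, so λ(CUP1) / λ(reference) = k. This equals n only when every copy has been parted from its neighbors. An unbroken array contributes one piece however long it is, and the ratio alone cannot distinguish a short array from a poorly cut one.

The calculation thus depends on cutting before the droplets form, and the proposed setup fails that requirement. At this dose, time and temperature, HindIII-HF leaves genomic DNA largely whole in EvaGreen Supermix, as does BamHI-HF. We should expect k to fall below n.

It follows that we need a separate view of fragment size. Since HindIII-HF cuts the same DNA in its own buffer, neither a conventional digest nor a supplier's recommendation can stand in for the real reaction. The check must reproduce it:

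1. Combine roughly 140 ng of yeast DNA with the intended enzyme dose in 22 µL of 1× supermix.
2. Incubate for the time and at the temperature planned for setup.
3. Run it on agarose between undigested DNA and DNA cut in the enzyme's own buffer.
4. Accept a smear like the cut control. If the lane resembles undigested DNA, replace the enzyme and start again.

The replacement must cut in the mix, divide the repeats and preserve the amplicons. ScaI-HF meets the first condition, and our map supplies the other two. We therefore use 5.5 U of ScaI-HF per 22 µL for 15 minutes at room temperature, check it on the gel, confirm the assay with blanks and a fresh standard, and then estimate n from the ratio.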